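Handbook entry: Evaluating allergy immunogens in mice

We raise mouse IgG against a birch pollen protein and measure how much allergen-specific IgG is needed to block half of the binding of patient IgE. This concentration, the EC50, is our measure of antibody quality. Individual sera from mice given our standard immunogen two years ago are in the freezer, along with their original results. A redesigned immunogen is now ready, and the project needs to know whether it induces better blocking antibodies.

Testing new mice against those frozen sera could credit the redesign with a difference that belongs to the animals. Identically vaccinated rabbit cohorts can differ two- to threefold in potency per microgram of specific IgG. That evidence is narrow, and step 5 checks whether it applies to our mice.

1. Randomize one batch among the redesign, the standard regimen and negative controls. Immunize and bleed them together, because only a concurrent standard group shares the cohort's influences.
2. Choose enough mice to keep the confidence interval well within a prespecified equivalence margin, since nonsignificance cannot establish equivalence.
3. Quantify specific IgG together against one tag-free antigen, balance groups across plates and fit each mouse's EC50. This keeps measurement comparable.
4. Report the geometric mean EC50 ratio and its confidence interval from concurrent groups only, because retesting old sera cannot change which mice produced them.
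5. Run the frozen sera separately as diagnostics. Departure from their original values suggests drift or storage damage. If they reproduce but disagree with the fresh standard group, suspect a cohort or immunogen-lot effect.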